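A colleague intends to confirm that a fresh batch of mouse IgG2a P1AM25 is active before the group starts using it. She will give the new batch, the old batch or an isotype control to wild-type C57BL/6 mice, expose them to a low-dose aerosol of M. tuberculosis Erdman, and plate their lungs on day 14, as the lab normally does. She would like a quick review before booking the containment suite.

The date would deserve a second look if the recipients were FcγR-humanized. Left untreated, those mice trail wild-type lung burdens at two weeks and close the gap by four, so human antibodies are read in them at about day 21, after 50 μg intraperitoneally a day before and ten days after challenge.

Her animals, however, are all wild-type, and protection by mouse IgG2a P1AM25 is measurable in them at two weeks. The old batch gives her a direct benchmark. She should book the suite for day 14 as planned.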